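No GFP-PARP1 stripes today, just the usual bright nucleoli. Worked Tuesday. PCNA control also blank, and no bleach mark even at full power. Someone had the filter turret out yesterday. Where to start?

Start with the turret. No bleach mark means the laser isn't reaching the sample properly, and the dichroic that directs it into the objective is probably missing, reversed or in another slot. With lasers off, check that the cube and turret are seated and match the position selected in software. Ask yesterday's user what moved.

Next, check for an open safety interlock or a closed shutter or slider, then restart the controller and confirm that the damage laser is enabled.

Test each change by bleaching highlighter ink dried on a coverslip, starting at Tuesday's settings. A displaced or blurry mark calls for reseating and recalibration. If there's still nothing, ask the facility to measure power at the objective and check alignment. Once it bleaches, confirm with PCNA at your normal power.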